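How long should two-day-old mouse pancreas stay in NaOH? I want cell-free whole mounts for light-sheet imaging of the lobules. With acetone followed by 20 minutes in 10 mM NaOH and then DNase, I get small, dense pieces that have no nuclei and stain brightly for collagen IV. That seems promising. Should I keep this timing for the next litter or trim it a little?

Trimming is unlikely to help. Dense pieces suggest that the immature matrix collapsed without its cells, and collapsed matrix still stains for collagen. Stabilize the next batch straight after dissection, before acetone. Shake it for 5 minutes at room temperature in the crosslinker EDC, freshly dissolved at 5 mM in 0.1 M MES, pH 4.7, then rinse and continue. Unlike aldehyde fixation, this leaves cells removable. Support comes from qualitative imaging, so compare against native and uncrosslinked samples, looking for open acini and unbroken collagen IV. Confirm that E-cadherin disappears too.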